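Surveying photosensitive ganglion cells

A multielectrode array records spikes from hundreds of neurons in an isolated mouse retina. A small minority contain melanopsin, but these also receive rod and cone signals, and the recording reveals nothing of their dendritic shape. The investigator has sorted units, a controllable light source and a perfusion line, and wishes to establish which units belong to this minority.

Most investigators first block synapses and apply 10 s light steps. Expect this to recover only a third of putative ipRGCs, probably chiefly M1, because weak melanopsin currents may merely modulate firing. Before adding drugs, therefore, interleave melanopsin-high and melanopsin-low steps that are matched for cones and both saturate rods. Score a unit positive when the high spectrum raises late firing without similarly raising onset firing. Success in either assay is sufficient, since they detect largely different cells. Experience varies among laboratories, so measure your own false-positive rate in retinas lacking melanopsin.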